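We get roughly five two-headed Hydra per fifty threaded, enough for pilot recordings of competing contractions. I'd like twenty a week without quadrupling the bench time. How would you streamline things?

I'd work on yield first, since twenty animals takes two hundred threadings at your current rate but only about seventy at 30%.

If you leave the original head and foot on, remove both at threading, because existing organizers inhibit new heads. Then split your next two batches between your current method and 12 or 24 hours on slightly thicker line. Use large, budless polyps starved for a day, and pierce the mid body, well away from the regenerating tips.

Check your strain too. Basel and 105 respond to this wound, while AEP, the background of most transgenics, may barely respond. If yours is AEP-derived or unknown, try a batch of Basel alongside. If you need an AEP reporter for recording, try grafting early.

To cut handling, string five to ten animals on each precut line, spaced apart, so you can move and release them together. Cut the tip at an angle for easy entry and secure both ends against escapes. A minute or two in 2% urethane relaxes them if contractions slow you down. Thread two batches weekly, keep each line's animals in one dish, and screen once around day five to seven.

The biggest saving may be reuse. Two-headed animals can often be recorded over several sessions, so keep them individually, feed lightly and track their identities. Note the head spacing each time, because the axes tend to separate gradually.

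If you need twenty new animals and yield stays below about 20%, switch to grafting a hypostome into the mid body. Each takes longer, but success is usually much higher and you choose where the second head sits, which helps when comparing contractions.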